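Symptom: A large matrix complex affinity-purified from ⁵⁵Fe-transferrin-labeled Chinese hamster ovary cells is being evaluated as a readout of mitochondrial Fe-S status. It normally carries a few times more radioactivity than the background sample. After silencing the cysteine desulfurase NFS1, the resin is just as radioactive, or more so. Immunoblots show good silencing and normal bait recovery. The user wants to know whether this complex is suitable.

Likely cause: Blocking core Fe-S assembly triggers an iron-starvation response. The additional iron collects in mitochondria and probably sediments with the resin as aggregates. This result therefore does not rule out a cluster.

Confirm: Compare lysate radioactivity and resin from an unrelated, identically tagged mitochondrial protein, with and without NFS1 silencing. Increases in both point to iron overload. Do this locally, because the effect is thinly documented and not seen by every laboratory.

Remedy: Change the knockdown target to the subunits that coordinate the clusters, leaving no cluster uncovered, and put the tag on a different subunit. Verify that total ⁵⁵Fe per milligram of lysate protein matches that of control cells. Then express resin counts per milligram of input. Specific signal starts above the unrelated bait and approaches it upon depletion. Probe for bait and partners to see whether the particle also disassembled.

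Avoid: Subtracting an NFS1-depleted blank is not a validated correction. A known Fe-S protein run as a positive control may pick up the same contamination.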